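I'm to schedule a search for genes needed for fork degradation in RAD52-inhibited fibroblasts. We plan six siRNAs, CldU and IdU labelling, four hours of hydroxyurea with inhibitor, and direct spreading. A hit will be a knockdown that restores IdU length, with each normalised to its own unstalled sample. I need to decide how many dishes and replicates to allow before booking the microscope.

Knockdowns that alter fork speed would be most people's first worry, but each has its own unstalled reference. What bothers me is that the whole calculation assumes damage will erase a signal that has two independent sources. If one source outlasts the damage, there is no difference to detect, and more replicates merely measure that absence more precisely.

My two sources are the labelled nascent strands of the reversed arm. Under RAD52 inhibition, MRE11 apparently degrades one and leaves the other, so even my control siRNA could give full-length tracts. A knockdown that stopped degradation would have nothing to restore, and I'd cross off the very genes we want. Mirin wouldn't be a dependable positive control either, since it can actually shorten undigested tracts in these cells.

The schedule therefore has to include S1 nuclease, even though we aren't studying gaps. Digesting the lone strand is what makes this degradation show as shortening. I'll permeabilise on the dish for 5–10 minutes, wash, and give 20 U/mL S1 for 30 minutes at 37°C before scraping and spreading. Buffer-only partners will double the dish count.

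There is too little evidence to borrow an effect size, so I'll book a pilot first: vehicle or inhibitor, with or without 50 µM mirin, with or without S1. That makes eight stalled dishes per repeat, plus unstalled controls. I'll set the replicate number from the size and variability of the mirin rescue in the digested samples.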